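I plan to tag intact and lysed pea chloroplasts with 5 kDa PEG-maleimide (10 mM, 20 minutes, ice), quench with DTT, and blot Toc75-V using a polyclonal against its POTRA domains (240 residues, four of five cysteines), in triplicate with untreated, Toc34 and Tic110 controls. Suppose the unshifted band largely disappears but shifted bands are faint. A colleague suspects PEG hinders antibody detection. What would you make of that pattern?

I'd read it as most of the Toc75-V being PEGylated, with the blot probably under-reporting the shifted forms, so I wouldn't use their intensities to measure labelling.

Four of the five cysteines lie in the very region the antibody recognizes. That could put 20 kDa of bulky PEG on roughly 26 kDa of protein, enough to shield several epitopes even from a polyclonal. PEGylated proteins also tend to smear and transfer poorly, and the signal is divided among several bands. The most heavily labelled forms probably suffer most, so the ladder could understate how many cysteines reacted.

The unshifted band carries no PEG, though, so masking can't explain its disappearance. Could the protein simply have been lost? Equal loading and a sample given DTT-quenched reagent would help exclude handling losses, while an antibody against a region outside the POTRA domains would test masking.

I'd quantify loss of the unshifted band against untreated samples, then compare intact with lysed chloroplasts, provided Toc34 shifts and Tic110 stays protected in the intact ones.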